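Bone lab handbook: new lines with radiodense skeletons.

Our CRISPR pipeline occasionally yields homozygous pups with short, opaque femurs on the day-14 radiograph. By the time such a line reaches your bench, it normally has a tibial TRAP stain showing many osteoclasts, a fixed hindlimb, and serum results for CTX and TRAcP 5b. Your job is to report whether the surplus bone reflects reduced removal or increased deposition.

Base every line's report on resorption measured in culture. Serum CTX may be two- to threefold high even when osteoclasts are almost inactive, probably because they are so numerous. Treat CTX/TRAcP 5b as supporting evidence only. It has little validation here, and faulty trafficking can depress TRAP secretion itself.

1. **Scan the hindlimb by microCT.** If bone fills the cavity, use spleen precursors, since little marrow can be recovered. Use spleen for littermates too, so the sources match.
2. **Harvest about six mice per genotype promptly.** Severe mutants may die by three to four weeks.
3. **Record a margin based on wild-type variability.** Setting it now keeps the result from influencing it.
4. **Plate one million cells per well in mineral-coated 24-well plates.** Supply 25 ng/ml M-CSF and 50 ng/ml RANKL to drive differentiation, and feed on alternate days for seven days.
5. **Maintain longer cultures on bone slices and assay their medium for CTX.** This covers collagen digestion, which coatings miss.
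6. **Count multinucleated TRAP-positive cells in parallel wells.** A poor yield points to a differentiation problem.
7. **Strip assay wells with 10% bleach and measure resorbed area.** Divide by each mouse's osteoclast count to separate activity from abundance.
8. **Compare the mutant/wild-type ratio's confidence interval with your margin.** If it lies below, report defective resorption, whatever the serum says. If it overlaps, add mice. If it lies above on bone, report intrinsically functional cells, noting that culture cannot exclude a defect imposed by the animal's environment.
9. **Corroborate the call.** Stunted ruffled borders, faint acridine orange acidification signal, or genetic rescue support a defect. Increased formation requires its own evidence, such as calcein labeling.
10. **Follow up thick osteoid or cupped metaphyses.** Measure serum calcium, parathyroid hormone, and gastric pH, because impaired stomach acid secretion can superimpose rickets. An osteoclast-specific knockout distinguishes the effects.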